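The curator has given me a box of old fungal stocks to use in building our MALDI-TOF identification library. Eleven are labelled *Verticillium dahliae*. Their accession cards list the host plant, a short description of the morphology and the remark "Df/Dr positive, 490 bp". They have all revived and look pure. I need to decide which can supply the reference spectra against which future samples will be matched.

Any wrong name I put in this library will be passed on to later samples, so what do these cards really establish? They give me only presumptive identities. *Gibellulopsis nigrescens* could satisfy every line, including host, appearance and band. Df/Dr can amplify *V. isaacii* and *V. longisporum* A1/D1 as well. Rerunning that PCR could just repeat the original mistake.

The spectra will have to wait until I have clean ITS1/ITS4 sequences for all eleven. I'll align those with authenticated material from the ten *Verticillium* species plus *G. nigrescens*, even up the ends, and bootstrap a tree with *Gibellulopsis* at the root. Public database labels alone are too unreliable for this purpose.

I also need A1f/A1r, because the A1/D3 hybrid would hide among *V. dahliae* in that tree. A stock qualifies if it sits with the *V. dahliae* references and lacks the 310 bp band, provided my positive control amplifies. Borderline stocks will get elongation factor 1-alpha sequencing.

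I can't predict how many labels will change, as the evidence on cross-reaction is slim. Running known *G. nigrescens* through our Df/Dr protocol would show whether it happens here.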